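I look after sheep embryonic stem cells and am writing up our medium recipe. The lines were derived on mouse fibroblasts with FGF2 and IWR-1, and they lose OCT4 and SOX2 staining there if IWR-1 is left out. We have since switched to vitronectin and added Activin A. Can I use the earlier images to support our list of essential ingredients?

Those images establish a requirement only on fibroblasts. Cattle cells show why this matters. They depend on IWR-1 on mouse feeders, yet can stay OCT4 and SOX2 positive for at least four passages without it on vitronectin with FGF2 and Activin A, unless WNT is switched on deliberately. The likely, unproven explanation is that feeders provide the WNT being blocked. Reports vary even for cattle, and you cannot assume sheep will match, so check directly.

Grow at least two adapted lines with and without IWR-1, each with and without the WNT activator CHIR99021. The bovine doses, 2.5 µM and 3 µM respectively, are starting points. Include withdrawal on feeders, then assess growth and staining after four to five passages.

If plain withdrawal is harmless, while CHIR99021 causes marker loss that IWR-1 prevents, your cells respond to WNT but normally encounter too little to matter. If plain withdrawal causes loss, retain IWR-1 and check for surviving fibroblasts or endogenous WNT. Before deleting it from the recipe, also verify long-term stability, karyotype and differentiation capacity.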